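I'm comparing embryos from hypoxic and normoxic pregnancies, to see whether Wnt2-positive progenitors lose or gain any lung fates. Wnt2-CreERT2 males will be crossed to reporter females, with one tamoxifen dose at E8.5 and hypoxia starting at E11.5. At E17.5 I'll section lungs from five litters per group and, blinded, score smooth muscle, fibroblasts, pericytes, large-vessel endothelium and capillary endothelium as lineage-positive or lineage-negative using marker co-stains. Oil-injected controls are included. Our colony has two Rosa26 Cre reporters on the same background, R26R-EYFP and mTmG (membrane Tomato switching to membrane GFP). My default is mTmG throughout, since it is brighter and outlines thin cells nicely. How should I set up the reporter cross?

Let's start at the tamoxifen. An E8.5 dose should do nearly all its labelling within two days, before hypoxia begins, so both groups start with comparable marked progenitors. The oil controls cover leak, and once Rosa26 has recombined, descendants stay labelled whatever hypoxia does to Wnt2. But does that one pulse mark enough progenitors for a negative to mean anything? Cre is active only briefly, and brightness helps only once a cell has recombined. If few do, a fate arising from a small share of them could be missing from your sections while other compartments glow. It might then turn up by chance in one group alone, and you'd report a gain or loss, even with the same reporter in both.

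Your two alleles share a locus but have different floxed cassettes, so they needn't recombine equally. You couldn't work out the winner from that. It's something that had to be measured experimentally: with Wnt2-CreERT2, R26R-EYFP tends to label far more lung cells, often over ten times as many, and capillary endothelium is easily overlooked with mTmG. That rests on limited data and may not hold for other drivers.

So I'd cross your males to R26R-EYFP females for both groups and the oil controls, and make up the brightness with anti-GFP staining. You can confirm the ranking with a couple of litters from EYFP/mTmG females, comparing labelled fractions between Cre-positive littermates that inherit either allele. Since EYFP misses cells too, record an empty compartment as not detected.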